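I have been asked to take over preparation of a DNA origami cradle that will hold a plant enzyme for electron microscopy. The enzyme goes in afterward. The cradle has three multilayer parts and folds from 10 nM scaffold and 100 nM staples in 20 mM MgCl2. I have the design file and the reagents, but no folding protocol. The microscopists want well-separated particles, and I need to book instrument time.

My instinct is to book three days for a broad ramp, but that is not a safe default. Even complex designs can fold in 1–4 hours within a few degrees, sometimes above 60 °C. Keeping finished cradles warm would probably just let them stick together. What I most need is this design's folding window, and I cannot infer it from complexity or lattice type.

Light scattering can show it, because free staples scatter little and folding roughly doubles the scaffold's mass. I will put the ordinary mixture in our temperature-controlled fluorometer, with excitation and detection both at 350 nm, correcting any monochromator offset. A static light-scattering instrument would also do, using about 20 µL.

I will denature at 65–67 °C and cool in 1 °C steps, recording for about 30 minutes at each. Early high readings may be bubbles. The steps with large rises define my window. I must use slow cooling, since melting occurs higher and fast cooling shifts the apparent window downward.

Each dwell should cover the time to plateau, so I will allow 10–30 minutes for fast steps and about an hour where the signal keeps climbing. My program will be 15 minutes at 67 °C, those steps, and a quick drop to 4 °C with no slow tail.

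If I cannot measure, I will look for a window established for this design. For square-lattice struts, I could start with the same denaturation, 65 to 58 °C at 30 minutes per degree, and quick cooling, though that misses anything folding lower.

Scattering cannot tell monomers from aggregates, so I will inspect the leading band, slower bands and wells on an agarose gel, then image extracted monomers. Incomplete folding means revisiting the window and dwells. Dominant multimers mean cutting warm time below the window. The evidence is qualitative and covers few designs, so my cradle could still need longer.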